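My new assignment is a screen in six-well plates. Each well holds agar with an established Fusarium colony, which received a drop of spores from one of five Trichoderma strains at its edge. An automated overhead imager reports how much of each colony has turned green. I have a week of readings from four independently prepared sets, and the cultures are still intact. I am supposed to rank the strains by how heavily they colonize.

Most people would sort by green area first. But the imager misses mat thickness and hyphae running beneath the host, so I need to count Trichoderma DNA. I will harvest each Fusarium colony whole, from overgrowth down to the agar, then weigh, freeze and homogenize it and extract a weighed portion. Absolute qPCR with known standards and Trichoderma-specific primers for a single-copy target will give copies per reaction. After scaling for dilution and the fractions of eluate and harvest used, I will rank strains by mean log10 copies per colony.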